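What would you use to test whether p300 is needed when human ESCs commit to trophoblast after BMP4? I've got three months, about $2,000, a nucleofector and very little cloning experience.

I'd knock out EP300 by nucleofecting Cas9 protein with synthetic guides, then differentiate the edited pools. It needs no cloning and distinguishes p300 from its paralog CBP, which the common inhibitors cannot do.

Order two guides against different early coding exons and use them separately, alongside an AAVS1 cutting control. Start with about 40 pmol Cas9 and 100 pmol guide per 200,000 cells in a 20 µL reaction, using your instrument's recommended hESC program, and plate with 10 µM Y-27632 for a day. After four or five days, check editing by Sanger sequencing with ICE or TIDE, aiming for at least 70% frameshifts. Confirm protein loss using a low-percentage gel and a long wet transfer, since p300 runs near 300 kDa.

Differentiate within a couple of passages, because unedited cells may take over, and check first that OCT4 is intact. Use your usual protocol, or 10 ng/mL BMP4 with 1 µM A83-01 and 0.1 µM PD173074 without FGF2, which limits mesoderm. Measure GATA3, TFAP2C and CDX2 around day 2, then KRT7 and CGB around days 4 to 6. Include TBXT and cell counts, and run three independent differentiations.

Alongside that, I'd try A-485 at about 0.3 to 3 µM, starting a few hours before BMP4 and confirming that H3K27ac has fallen. It inhibits both p300 and CBP, but comparing treatment from the start with treatment from day 2 helps separate commitment from maturation. If A-485 blocks differentiation and a good knockout doesn't, CBP is probably sufficient, so target CREBBP next.

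Allow roughly $800 for Cas9, guides and sequencing, $400 for nucleofection reagents, $200 for inhibitor and the rest for an antibody and primers, assuming media are covered. Spend one month on editing and two on differentiation. If knockout cells grow poorly or won't stay pluripotent, use EP300 siRNA 48 hours before BMP4, bearing in mind that a negative result with partial knockdown is weaker.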